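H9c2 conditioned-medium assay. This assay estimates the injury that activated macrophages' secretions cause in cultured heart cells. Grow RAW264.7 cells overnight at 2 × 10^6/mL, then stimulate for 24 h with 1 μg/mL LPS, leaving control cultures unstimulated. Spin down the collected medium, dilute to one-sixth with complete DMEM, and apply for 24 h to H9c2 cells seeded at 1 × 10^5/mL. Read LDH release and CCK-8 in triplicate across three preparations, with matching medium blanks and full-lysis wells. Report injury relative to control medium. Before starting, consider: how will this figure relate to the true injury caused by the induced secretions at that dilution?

Your LDH assay responds to enzyme in the well regardless of which cell released it, while CCK-8 responds to reduction of the dye. Dense, LPS-treated macrophages can release LDH that survives the spin, which could look like injury even if every H9c2 cell were healthy. Your matching blanks deal with this, provided each is the same diluted preparation incubated without cells. They also capture direct dye reduction by the medium, and the full-lysis wells put release on a scale of available cellular LDH.

LPS itself also carries over, and cell-free blanks cannot correct for its action on the heart cells. After dilution, however, it is at most about 170 ng/mL. Direct injury to H9c2 cells generally takes roughly 1–10 μg/mL or more over 24 h, and is often modest even then. Some inflammatory signalling is possible at your concentration, but if the macrophages secreted nothing harmful, I would expect LDH and CCK-8 to stay close to control. LPS medium incubated without macrophages and diluted identically would be an easy confirmation.

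Spent medium could also depress CCK-8, since macrophages at this density consume glucose and produce acid. However, five-sixths of what you apply is fresh, buffered DMEM. Even complete exhaustion of a nutrient would lower it by only about 17%, and the control medium is depleted too, so the difference between groups should be too small to cause appreciable injury.

Your blank-corrected figure should therefore be a reasonable estimate of the extra injury caused by the induced secretions at one-sixth strength, with no large bias in either direction. You can run it as planned, reading LDH as membrane damage and CCK-8 as viable metabolic activity. The latter may show a somewhat larger effect because it also registers slowed growth.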